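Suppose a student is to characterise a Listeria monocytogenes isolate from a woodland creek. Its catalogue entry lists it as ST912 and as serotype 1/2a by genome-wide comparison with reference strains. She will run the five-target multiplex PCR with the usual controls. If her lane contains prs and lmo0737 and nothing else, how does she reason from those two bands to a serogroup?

Begin with what makes a band. A product appears when its target is present, so the gel measures gene content. Serotype is defined by O and H antigens. The band key connects the two because particular markers usually accompany particular antigens.

The prs product establishes the genus. The lmo0737 product narrows the choice to 1/2a, 3a, 1/2c or 3c. The last two normally carry lmo1118 as well, so its absence leaves 1/2a or 3a.

This reasoning fails where markers and antigens have parted company. Some 1/2a strains lack lmo0737 and carry LMOf2365_2059, while 4b strains of ST782 lack LMOf2365_1900. Both end up with prs plus LMOf2365_2059 alone, the 1/2b profile, and both occur in surface water. A creek isolate with that profile would need core-genome typing or O and H serology unless independently placed in an established 1/2b clone.

Her lane would have lmo0737 and no LMOf2365_2059, and the genome comparison already says 1/2a. Marker and independent assignment agree. She should use the ordinary key and record a 1/2a, 3a profile for a serotype 1/2a isolate.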